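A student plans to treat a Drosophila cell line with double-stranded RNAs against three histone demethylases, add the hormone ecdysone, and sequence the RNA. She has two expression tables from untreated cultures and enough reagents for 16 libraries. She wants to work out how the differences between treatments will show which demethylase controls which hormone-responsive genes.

Establish that these cells make each demethylase before assigning it any libraries. The reason follows from how a knockdown difference arises.

Let E be the starting amount of enzyme, f the fraction removed, and s a responding gene's sensitivity. To a first approximation:

observed change = −s × f × E + off-target effects + noise.

Only the first term depends on E. As E approaches zero, even perfect silencing leaves just the other two. Replication shrinks noise but preserves off-target effects. Nor can E be assumed from reputation: NSD1 is widespread in human cells, yet its transcript in HepG2 reaches only about a hundredth of TBP at most.

Screen both tables using 1,000,000 × gene value / protein-coding total. Compare with fly Tbp, taking values under 1 as a rough warning. Because RNA only approximates E, test the actual culture by western blot and RT-qPCR, with expressing cells and a reaction lacking reverse transcriptase for comparison.

Move libraries from undetectable targets to independent double-stranded RNAs against the rest, then confirm depletion before sequencing.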